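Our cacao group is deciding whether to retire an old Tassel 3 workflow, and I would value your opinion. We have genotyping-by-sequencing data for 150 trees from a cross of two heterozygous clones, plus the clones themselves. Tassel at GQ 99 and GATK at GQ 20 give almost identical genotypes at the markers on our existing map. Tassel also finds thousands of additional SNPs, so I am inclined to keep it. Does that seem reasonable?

Begin by calculating the fraction of called trees that are heterozygous at every site in each file, especially those additional SNPs. Use sites called in at least 80% of trees. A segregating site should sit near 0.5. Treat anything under 0.2 as monomorphic, and score each call carrying its minor allele as an error.

Your map markers cannot show this problem, because they really do segregate. With your cutoffs, Tassel's false SNPs could outnumber GATK's by something like thirty to one despite that agreement. The ratio has had little testing, and this count will tell you whether it holds in cacao.

Then score the other classes separately. Between 0.2 and 0.8, a minor allele frequency of 0.37 or less implies AA×Aa, making minor-allele homozygotes and inconsistent parents errors. A higher frequency implies Aa×Aa, making homozygous parents errors. Above 0.8, assume AA×aa and score homozygous offspring and heterozygous parents. Expect Tassel's tendency toward heterozygotes to flatter it there.

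Try several GQ thresholds per program, and decide by comparing each error count where both deliver equally many calls in the two segregating classes.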